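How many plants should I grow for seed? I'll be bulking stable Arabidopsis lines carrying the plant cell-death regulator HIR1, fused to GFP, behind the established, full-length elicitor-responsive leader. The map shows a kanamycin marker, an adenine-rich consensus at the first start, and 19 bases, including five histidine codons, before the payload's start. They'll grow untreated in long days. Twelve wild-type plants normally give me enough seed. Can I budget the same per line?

The thing to ask of any silent construct with a potent product is how silent it is, because a small residue of expression can have a large effect. With this leader, merely frameshifting the first start leaves resting expression, probably from ribosomes scanning past it. With your payload, that would mean lesions and too little seed.

That problem needs a leaky junction, though, and your map describes the tight one. Nineteen bases put the first start out of frame and include a 15-nucleotide spacer, while the adenine-rich consensus gives it a strong Kozak context. Neither context nor spacer is enough alone, but together they keep stable Arabidopsis lines free of lesions and preserve seed yield, without losing induction. Those are your conditions, so sow twelve plants per line on your normal schedule.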